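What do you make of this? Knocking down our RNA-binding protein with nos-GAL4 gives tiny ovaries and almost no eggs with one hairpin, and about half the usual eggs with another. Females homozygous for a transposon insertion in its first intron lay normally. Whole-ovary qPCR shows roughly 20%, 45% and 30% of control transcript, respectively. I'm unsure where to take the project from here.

I think you probably have a real germline requirement, with an insertion that spares the cells that matter. Two independent hairpins pointing the same way is encouraging, provided they don't overlap. Intronic insertions often affect only some isoforms or stages, so this one could cut the abundant transcript in late egg chambers while leaving enough in the germarium. The main alternative is an off-target effect exaggerating the stronger hairpin's phenotype.

Don't read those qPCR values as a dose series. Tiny ovaries have lost much of their germline, so 20% may largely reflect missing cells. The RNAi also spares somatic transcript, whereas the insertion can affect every cell, so 45% could hide a much deeper germline knockdown than the insertion's 30%.

First, stain ovaries from all three genotypes and controls with Vasa, 1B1 and DAPI, at about two and ten days old. That will distinguish missing germ cells, progressive stem cell loss, blocked differentiation and dying egg chambers. Add an antibody or smFISH for your gene and compare early germ cells, using younger ovaries if the adults have none. Retained signal in the insertion, but not the knockdowns, would resolve the puzzle. Meanwhile, cross the insertion to a deficiency and count eggs and hatching, since halving the dose may expose a defect and normal laying can hide maternal-effect lethality.

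The decisive experiment is rescue with a hairpin-resistant transgene. Use UASp or UASz, because UASt works poorly in the germline, and give controls a neutral UAS transgene to match GAL4 dilution. I'd start a CRISPR null alongside it, using FLP/FRT germline clones if it's lethal.

If rescue works or the null reproduces the defect, pursue the affected stage and then the RNA targets. If null germlines make normal eggs, suspect the hairpins and stop before investing in CLIP.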